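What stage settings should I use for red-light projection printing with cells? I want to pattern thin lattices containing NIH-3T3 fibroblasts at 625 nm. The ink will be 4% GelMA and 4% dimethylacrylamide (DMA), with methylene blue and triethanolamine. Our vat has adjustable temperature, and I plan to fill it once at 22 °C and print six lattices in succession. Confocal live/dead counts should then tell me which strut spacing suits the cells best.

Best answer: Set the vat and platform to 4 °C, and mix cells into fresh ink for each print. DMA is toxic to these fibroblasts, and at 4%, curing at room temperature roughly halves day-two viability relative to curing cold. A single fill would also confuse spacing with waiting time. Even on ice, half an hour in that ink ahead of a room-temperature cure costs nearly half the survivors.

Bring DMA down to 2% as well. Start from about ten minutes of illumination, and adjust until a cell-free lattice holds together for an hour at 37 °C. Cold slows the reaction while setting GelMA physically, so an undercured print can look finished.

Most of the DMA is left over after a short cure. As an inexpensive if unproven precaution, wash for ten minutes at 4 °C in 3 mL of prechilled medium per 50 µL of gel, then warm in fresh medium.

Chilling stiffens some GelMA inks, so give every print the same cooling time and measure stiffness alongside room-temperature prints. Then choose your spacing from counts on days one and seven, which capture delayed death and recovery.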